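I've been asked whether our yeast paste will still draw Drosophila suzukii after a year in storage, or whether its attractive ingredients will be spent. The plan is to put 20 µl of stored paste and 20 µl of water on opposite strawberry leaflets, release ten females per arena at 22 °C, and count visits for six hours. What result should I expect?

Let me list what differs between the leaflets. One has the ingredients I care about, but it also has the lump that carries them, and the other has neither. Whenever a control removes both, anything the mere material does gets booked as specific activity. Yeast biologists meet this with α-synuclein, which gathers in spots when lipid synthesis is disrupted. That looks special beside a soluble control, but an ordinary fluorescent protein anchored to the membrane forms spots too.

My paste will sit there for hours, while the water may be gone in 60–90 minutes. And these flies are known to visit and linger at plain agar far more than at water, sometimes about as much as at bait. So I expect the paste to win, quite possibly even if it's spent, and I could end up approving useless stock.

Water sets the baseline too low. I'll pair the paste directly with 20 µl of agar made only with water, trying 1–2% without flies to find a gel that stays raised for six hours. Separate agar-versus-water arenas will measure the pull of the blank itself. I'll randomise sides, and call the ingredients still attractive only if the paste beats agar within arenas.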